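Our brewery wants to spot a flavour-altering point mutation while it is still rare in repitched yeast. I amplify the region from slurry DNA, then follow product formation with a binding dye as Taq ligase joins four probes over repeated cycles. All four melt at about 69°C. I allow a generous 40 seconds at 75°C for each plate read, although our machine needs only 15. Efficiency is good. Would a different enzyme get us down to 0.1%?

Try the 15-second read before buying anything. Although 75°C exceeds your probes' Tms, ligation probably continues there, seeding false product that amplifies and hides rare mutants without hurting efficiency. Even ten spare seconds can make detection around three times worse. Next, trim one probe on each strand to a Tm of 65–67°C. This effect has not been widely tested, so run standards and about 25 parent-strain samples at both durations. Convert the parental mean Ct minus three standard deviations into a frequency using each standard curve, and see whether it falls below 0.1%.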